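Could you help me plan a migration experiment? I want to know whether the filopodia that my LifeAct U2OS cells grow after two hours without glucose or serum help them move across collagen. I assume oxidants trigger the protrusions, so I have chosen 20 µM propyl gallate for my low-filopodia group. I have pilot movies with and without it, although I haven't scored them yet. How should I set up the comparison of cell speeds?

Your intended low-filopodia group will probably have the most filopodia. Propyl gallate appears to mimic superoxide dismutase, giving starved cells more extracellular H₂O₂, which drives protrusion. Try 60 µg/mL catalase for that group instead.

Evidence for this is limited, so count filopodia first. Check that catalase suppresses the starvation response, that 0.2 mM H₂O₂ induces filopodia in fed cells within two hours, and that catalase erases any propyl gallate increase. Then compare speeds in starved cells with and without catalase, remembering that peroxide could also affect movement independently of filopodia.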